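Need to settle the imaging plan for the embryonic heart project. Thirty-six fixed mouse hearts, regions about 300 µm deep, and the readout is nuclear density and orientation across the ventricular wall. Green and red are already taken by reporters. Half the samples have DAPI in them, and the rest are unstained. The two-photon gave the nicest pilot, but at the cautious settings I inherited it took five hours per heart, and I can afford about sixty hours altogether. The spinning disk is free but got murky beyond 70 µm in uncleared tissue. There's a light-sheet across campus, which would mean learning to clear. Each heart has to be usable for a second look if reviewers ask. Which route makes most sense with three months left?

I'd stay with the two-photon and speed up the acquisition. It already gives you the images you need and leaves the hearts available for another look. Aim for 75 minutes per heart including setup, which uses 45 hours and leaves 15 for optimization and repeats.

The inherited settings probably oversample or overaverage. With a 20x or 25x water objective, start at 750 to 780 nm, 0.6 µm pixels, 1.5 µm steps, 1 to 2 µs dwell and no more than two averages. A 1024 pixel square stack through 300 µm then takes roughly 4 to 15 minutes. Ramp power with depth, and image three or four anatomically matched strips across the wall. If the reporters need a second wavelength, collect them more coarsely.

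If the images are noisy, raise the power before adding averages. Below saturation, fixed DAPI's bleaching can rise roughly in step with its signal, so a brighter, shorter scan may cost little extra fading. That is uncertain at your wavelength and without antifade, and the reporters may bleach more steeply, so check all three channels.

Stain the remaining hearts with DAPI so that the cohort matches. Try 1 to 2 µg/mL in PBS with 0.3% Triton for one to two days at 4 °C with rocking, checking penetration on a spare. Ideally, put the already stained hearts through the same bath, and mix experimental groups across sessions.

Spend the first three hours or so comparing fast and slow settings on one heart. Check counts and orientations against hand annotation, especially at the bottom, then repeat the fast stack to measure fading. Axial blur makes nuclei look elongated along z, so mount every heart in the same orientation. Afterwards, store them dark at 4 °C in PBS with 0.02% azide, with overview images for finding the regions again.

If the deep nuclei won't segment, try a gentle fructose-based clearing on a spare, checking reporter survival and size changes, since those alter density. The light-sheet is better if you need whole ventricles and someone there has a working protocol. The spinning disk with vibratome sections of 50 to 60 µm is the last resort, as it sacrifices the intact wall. Settle the choice by the end of week two.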